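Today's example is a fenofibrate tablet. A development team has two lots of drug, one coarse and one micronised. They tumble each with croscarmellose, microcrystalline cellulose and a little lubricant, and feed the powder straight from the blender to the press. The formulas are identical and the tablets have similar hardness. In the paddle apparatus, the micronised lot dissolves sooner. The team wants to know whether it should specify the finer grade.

A hasty verdict would blame the cellulose for the slower tablets and send the team off to change a process that has nothing wrong with it. You can see the temptation, with a poorly soluble drug, a swelling carrier and microcrystalline cellulose all in one formula.

But recall when that concern applies. If you dry a drug solution in contact with the cellulose, release may end up slower or faster than from a dry blend, and good solubility or low crystallinity won't tell you which. Laboratories get mixed results. In that setting, you would start by loading the croscarmellose alone, add the cellulose after drying, and check your product against both a dry blend and the same ingredients dried together.

Now follow our powder. It goes from the blender to the press. The drug is never dissolved, and nothing is dried. These tablets are already dry blends, so we do the ordinary particle size comparison.

First, confirm the size distribution of each drug lot, and check that both have the same crystal form. Second, assay the tablets, so that a difference in dose cannot pass for a difference in release. Third, check that disintegration times are comparable, as hardness already is.

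Fourth, run replicate tablets with the same medium, temperature and paddle speed. Use a medium that comfortably dissolves the whole dose, and sample early as well as late. Filter promptly, because fine particles will keep dissolving in your sample tube.

Fifth, plot the mean percentage dissolved against time, show the spread, and compare each curve with the product's release target.

If the advantage exceeds the scatter and is needed to meet that target, specify the micronised grade. Smaller particles expose more surface to the liquid, and that familiar explanation is the right one to use here.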